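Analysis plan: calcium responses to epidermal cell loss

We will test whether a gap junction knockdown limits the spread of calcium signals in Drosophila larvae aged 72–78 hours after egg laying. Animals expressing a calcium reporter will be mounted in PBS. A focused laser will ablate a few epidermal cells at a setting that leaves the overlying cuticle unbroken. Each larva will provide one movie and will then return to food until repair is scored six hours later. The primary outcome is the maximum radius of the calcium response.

The usual choice is to mount in PBS and compare response radii between genotypes, and that is right here. Aqueous media become troublesome when a needle breaches the cuticle and pressurized organs spill out, which is the reason for puncturing under mineral oil. Our laser leaves no opening, so we will retain PBS. We will normalize fluorescence to each movie's baseline, apply one threshold throughout, and measure radii blind to genotype. Treating each larva as one observation, we will report the difference between genotypes with a confidence interval.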